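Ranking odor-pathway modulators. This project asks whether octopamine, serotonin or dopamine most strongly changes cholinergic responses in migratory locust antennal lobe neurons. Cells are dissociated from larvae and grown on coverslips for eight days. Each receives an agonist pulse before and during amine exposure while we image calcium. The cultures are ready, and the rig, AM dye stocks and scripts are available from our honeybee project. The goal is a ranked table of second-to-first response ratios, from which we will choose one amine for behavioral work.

These ratios are meaningful only if the dye reports equally well at both pulses. Cultured locust neurons quickly compartmentalize and expel several common AM indicators, so the honeybee recipe could make an inactive amine look inhibitory. Drift correction cannot restore the lost signal.

1. Wash for 10 minutes in L15 with 10 mM HEPES, pH 7.3. Load with 8 µM Cal-520 AM in that medium for 90 minutes at 30 °C, because this indicator loads these cells well.

2. Run a full-length pilot, including the honeybee dye if you want to keep it. The reported failures are qualitative and come from one laboratory, so each dye needs testing. Fluorescence should stay diffuse and steady. Spots suggest trapping, and dimming in unlit fields suggests export.

3. Give 5 µM calcimycin early to some pilot dishes and late to others. This ionophore bypasses receptors, so a feeble rise implicates the dye. If the late rise is smaller, shorten the session or revise loading before testing amines.

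4. Perfuse continuously and keep excitation dim to limit bleaching. Try 475 nm, 500 ms exposures every 2 seconds and 4 × 4 binning.

5. Record 10 minutes of baseline to reveal spontaneous transients. Stimulate with 10 µM carbachol for 1 minute and wash for 9 minutes. Carbachol resists the acetylcholinesterase on most of these cells.

6. Finish with calcimycin to give each cell a reference. Subtract background from every frame and compute ΔF/F = (F − F₀)/F₀, using the pretreatment baseline as F₀. Score responses as 100 × (peak ΔF/F − prestimulus ΔF/F)/(calcimycin peak ΔF/F). Scores above about 110% may mean damage, but inspect them before excluding any, since an amine could potentiate.

7. Rank the amines only once amine-free controls give similar repeated peaks and return to baseline. Otherwise, the ratios partly measure elapsed time.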